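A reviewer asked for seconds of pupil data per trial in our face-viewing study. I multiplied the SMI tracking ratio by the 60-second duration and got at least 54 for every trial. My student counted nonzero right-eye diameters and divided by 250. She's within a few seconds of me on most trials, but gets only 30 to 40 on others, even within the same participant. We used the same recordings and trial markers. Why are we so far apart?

Most likely your figure includes long dropouts labelled as blinks. SMI's tracking ratio doesn't count blink time as lost, and its blink detection appears to have no maximum duration, so multiplying the ratio by 60 can greatly overstate your pupil data. Ordinary blinking explains the small differences, while a reflection or head turn can hide the pupil for much longer on some trials.

On one discrepant trial, plot both eyes' raw diameters with the blinks shaded. Real blinks last a few hundred milliseconds in both eyes, so long or one-eyed ones suggest tracking loss. Also confirm there are about 15,000 rows, since fewer suggests dropped samples, an incomplete export or a lower sampling rate.

Give the reviewer seconds of valid pupil samples for the eye or eyes you analysed, before interpolation. That's your student's method, with blink-labelled samples also excluded. Recount after artefact rejection, including 100 ms on each side of blinks, and report the median and minimum of both counts for retained trials, plus any exclusions. Also check that those missing 20 to 30 seconds weren't interpolated as blinks.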